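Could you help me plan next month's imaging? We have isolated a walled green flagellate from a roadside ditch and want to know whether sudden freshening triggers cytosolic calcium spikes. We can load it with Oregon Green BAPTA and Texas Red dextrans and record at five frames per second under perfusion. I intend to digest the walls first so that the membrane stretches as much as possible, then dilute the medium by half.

A negative result could make a responsive alga look insensitive. In Chlamydomonas, wall-deficient mutants can lack dilution-induced spikes while responding strongly to salt. That evidence is slim and may not extend to your isolate or to digested walls, so make intact cells your main sample and compare stripped cells alongside them.

Switch rapidly to deionized water containing 50 µM CaCl₂, since halving the medium may do nothing. Start by counting ratio rises above 3% lasting at least two frames, then adjust that cutoff using unstimulated recordings. Challenge silent cells with salt to check the indicator.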